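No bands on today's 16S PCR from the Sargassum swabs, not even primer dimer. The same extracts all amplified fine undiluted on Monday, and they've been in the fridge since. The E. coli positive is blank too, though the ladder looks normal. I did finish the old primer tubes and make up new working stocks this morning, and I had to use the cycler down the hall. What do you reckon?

My bet is the new primer stocks. A blank positive points to the reaction, and no dimer fits a missing or overdiluted primer, or the same one added twice. The cycler comes next, then something left out of the mix.

Remake both at 10 µM (10 µL of 100 µM stock plus 90 µL water), thawing and mixing the stocks fully. Check the borrowed cycler's program and heated lid, then run the E. coli control with this morning's and the remade primers, on both machines if possible, plus a water blank.

If only the remade primers work, bin this morning's. If only one machine works, use that. If everything works, it was probably a pipetting slip, and if nothing does, try fresh master mix. Your extracts should be fine.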